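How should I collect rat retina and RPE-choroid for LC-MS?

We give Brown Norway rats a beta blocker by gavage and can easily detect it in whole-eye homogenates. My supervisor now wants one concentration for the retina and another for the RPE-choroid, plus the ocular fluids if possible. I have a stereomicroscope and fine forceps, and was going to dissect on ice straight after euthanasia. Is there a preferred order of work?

Fix the eyes briefly before separating the layers. Collect aqueous and vitreous with the eye still in its socket, which avoids collapsing the globe. Then enucleate and immerse it in 2 mL of 10% neutral buffered formalin at room temperature for 90 minutes. Less time leaves it soft, and more makes it brittle. Blot, remove the anterior tissues and lens, quarter the cup and clear the remaining vitreous. Lift away the retina, then peel the RPE-choroid from the sclera.

Dissecting on ice tends to leave pigment stuck to the retina, and many beta blockers bind melanin. At a 100:1 concentration ratio between the layers, just 1% carryover by mass makes the retina read twice its true value. Confirm separation by histology, since melanin absorbance misses smaller amounts.

Expect fairly little drug loss from pigmented eyes, but few compounds have been checked. Fix one eye per pilot animal, dissect its partner fresh, and compare concentrations in combined retina, RPE-choroid and sclera. This reveals overall loss, although it cannot rule out loss from the retina alone.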